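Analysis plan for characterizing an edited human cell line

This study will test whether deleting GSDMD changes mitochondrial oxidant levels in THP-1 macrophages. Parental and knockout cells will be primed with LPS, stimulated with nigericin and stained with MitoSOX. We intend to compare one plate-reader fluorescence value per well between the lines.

Where genotypes lyse unequally, matching fluorescence cannot establish GSDMD independence. We will therefore measure lactate dehydrogenase (LDH) release, cell counts and MitoSOX in stimulated and unstimulated wells. Glycine is unvalidated for this comparison, so we will test each group with and without 5 mM, present from an hour before nigericin.

Negligible lysis will make glycine unnecessary. Persistently unequal LDH will prompt earlier readings or less nigericin. Unequal counts or shifted unstimulated fluorescence will prompt per-cell imaging. If glycine equalizes LDH and counts without that shift, we will adopt it and report both conditions.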